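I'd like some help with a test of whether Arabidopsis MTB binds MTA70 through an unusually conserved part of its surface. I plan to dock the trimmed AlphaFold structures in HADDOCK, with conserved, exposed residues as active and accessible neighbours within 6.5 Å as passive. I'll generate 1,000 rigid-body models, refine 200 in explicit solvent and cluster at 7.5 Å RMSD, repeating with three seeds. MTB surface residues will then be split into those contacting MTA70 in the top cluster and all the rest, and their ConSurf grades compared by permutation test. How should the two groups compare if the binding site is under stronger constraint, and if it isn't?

The contacting residues will almost certainly look more conserved in both cases, so this comparison can't tell you whether the real binding site is under stronger constraint.

HADDOCK turns active residues into restraints and penalises models that leave them out of the interface. Because you choose those residues for conservation, the top cluster is steered onto a conserved patch, whether or not MTA70 binds there. Passive neighbours dilute this only partly, since conservation tends to cluster spatially. The permutation test then treats the interface as though it were chosen independently of the grades, so a small p-value would largely recover your input. Refinement and three seeds all retain the same bias.

Define the interface without using conservation. The best route is probably to map contacts from the crystal structure of the homologous human METTL3–METTL14 complex onto MTA70 and MTB. Docking with only centre-of-mass restraints is another option, though less reliable. Then compare that interface with similarly sized surface patches. Stronger constraint predicts higher ConSurf grades at the interface; otherwise, it should resemble the other patches.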